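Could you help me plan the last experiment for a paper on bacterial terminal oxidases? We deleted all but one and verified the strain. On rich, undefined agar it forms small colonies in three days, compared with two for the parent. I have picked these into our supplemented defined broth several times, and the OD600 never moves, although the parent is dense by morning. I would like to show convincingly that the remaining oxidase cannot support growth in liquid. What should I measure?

What catches my eye is that all your inocula came directly from undefined agar. Each attempt changed the nutrients and moved the cells into liquid at once, so repeating it cannot distinguish a failed transition from an inadequate oxidase. A strain with a single oxidase can fail this way and still grow at nearly the parental rate after a passage on solidified broth. The evidence is only qualitative, from B. bronchiseptica retaining Cta1, and the reason is unknown. Here is how to find out for your strain.

1. Make your defined medium into plates with about 1.5% agar. Include exactly the supplement you use in liquid.
2. Streak the frozen mutant on rich agar, followed by the parent a day later, at your usual temperature.
3. Transfer representative colonies of each to the defined plates, once. Inspect them daily, budgeting two or three days. This passage matters most.
4. Run the deciding comparison by starting broth at equal density from defined plates and fresh rich plates, for both strains.
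5. If the mutant grows, prepare at least three starters per strain, each from one colony on defined agar. Dilute them to an OD600 of 0.1 for your published curves.
6. Measure viable counts as well as OD600, continuing well into stationary phase, when cells can die with little change in turbidity. Count on defined agar if possible, or give rich plates the full three days.
7. Sequence the recovered culture and the mutant stock it came from to look for suppressors.

If broth growth occurs only from defined agar and no new mutation explains it, report that the oxidase supports growth, and describe the inoculation route in your methods. If the mutant fails from both sources while the parent grows, you have much better evidence for a defect, though you should limit the claim to this particular broth.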